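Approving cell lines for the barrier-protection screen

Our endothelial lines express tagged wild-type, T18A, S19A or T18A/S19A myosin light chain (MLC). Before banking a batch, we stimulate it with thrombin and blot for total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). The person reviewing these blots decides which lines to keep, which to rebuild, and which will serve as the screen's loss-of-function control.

1. **Accept a #3674 band in S19A as expected.** On immunoblots, the antibody detects this mutant with only T18 phosphorylated. The passing pattern is signal in wild type and S19A, with none in T18A or T18A/S19A. Requiring a band in wild type alone, as the label suggests, would discard good lines.

2. **Read the other antibodies alongside it.** Compare resting cells with cells given thrombin for about three minutes, when di-phosphorylation peaks. Total MLC should show every construct, and anti-pS19 should show only wild type and T18A. This distinguishes S19A from mislabeled wild type.

3. **Include an empty-vector line.** It locates endogenous MLC, which must be scored separately. Overexpression can suppress that protein, so it makes a poor internal standard.

4. **Separate the forms, because ordinary gels merge them.** Use 10% gels with 30 μM Phos-tag and 60 μM MnCl2. To remove manganese before transfer, wash for 30 minutes in transfer buffer plus 2 mM EDTA, then 15 minutes in buffer alone.

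5. **Probe parallel membranes with each antibody.** Identically tagged wild type marks zero, one and two phosphates in ascending order. The S19A signal belongs at one, and the double mutant should have no phospho-specific signal.

6. **Record fractions from total MLC.** Divide each form's density by the three forms' combined density. Set no minimum #3674 intensity for S19A, since its strength relative to wild type is not predictable.

7. **Validate each assay on the mutants themselves.** Native lysates can make #3674 look strictly di-phospho-specific, and S19A cells barely stain with it despite carrying pT18.

8. **Assign T18A/S19A as the loss-of-function control.** Either single mutant can still support actin bundling and barrier disruption.

These criteria rest on one antibody in porcine aortic endothelial cells. Repeat the panel whenever the antibody, cells or stimulus changes.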